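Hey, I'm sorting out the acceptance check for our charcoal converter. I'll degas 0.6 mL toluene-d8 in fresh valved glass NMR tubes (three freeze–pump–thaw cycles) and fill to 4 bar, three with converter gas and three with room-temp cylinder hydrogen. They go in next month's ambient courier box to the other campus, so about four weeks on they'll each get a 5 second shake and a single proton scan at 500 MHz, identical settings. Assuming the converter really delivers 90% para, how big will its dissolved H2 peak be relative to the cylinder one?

Only orthohydrogen gives an NMR signal. Cylinder gas is 75% ortho and your converter gas would be 10% ortho, so freshly filled tubes should give a peak ratio of 10/75, or about 0.13. The question is whether that composition survives the wait.

At room temperature, para-enriched gas drifts back to 25% para whenever something magnetic catalyses the change. Your tubes offer paramagnetic impurities in the glass, residual oxygen and any air that creeps past the valve. Dissolved hydrogen also converts slowly through contact with solvent nuclei, and it keeps exchanging with the headspace. Degassing and deuteration help, but a narrow tube has a lot of wall for its volume, and I'd roughly expect a lifetime of hours to days, perhaps a couple of weeks in a very good tube.

To keep the ratio below 0.2 after 28 days, you would need a time constant of about a year. A one-week time constant gives about 0.98, and even two weeks gives about 0.88. Your controls cannot reveal this, because cylinder gas is already at equilibrium, and all three converter tubes could agree nicely after relaxing to the same endpoint. Shaking just dissolves more of the relaxed gas.

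Hydrogen leakage could also shrink individual peaks and mimic enrichment. It should affect both sets similarly, though, so I'd expect it to add scatter without restoring a sevenfold difference.

Expect the converter peak to be nearly the same size as the cylinder peak, roughly 0.9 to 1 times, which would wrongly fail a good converter. Measure within about an hour of filling, either locally or by taking the converter to the spectrometer. If gas must travel, send it promptly in a clean aluminium cylinder with a checked storage lifetime and fill the tubes on arrival. Then a ratio near 0.13 is your target.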